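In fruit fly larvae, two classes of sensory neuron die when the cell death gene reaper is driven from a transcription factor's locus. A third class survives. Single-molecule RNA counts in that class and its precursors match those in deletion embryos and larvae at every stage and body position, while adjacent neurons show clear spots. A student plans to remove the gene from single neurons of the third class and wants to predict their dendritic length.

Let x be a cell's expression from the locus. Death protein accumulates roughly as kx, and the cell dies when this reaches a threshold T. Survival therefore establishes only that x < T/k.

Now write dendritic length as L = B + f(x), where B is the length without the factor and f(0) = 0. Deletion sets x to zero, so the change in length is −f(x).

Trouble arises when 0 < x < T/k. Such a cell survives, yet f(x) may be appreciable, and even the lowest-expressing class can shrink after deletion. Ablation cannot distinguish that case from true absence.

Here the RNA counts make the distinction. They match the deletion background throughout development, and the adjacent neurons show that detection works. Thus x is effectively zero, and the predicted change is −f(0) = 0. Removing the gene from single cells also leaves expressing neighbors intact.

The student should predict normal dendrites and proceed as usual, tracing mutant and control neurons blind in matched segments and reporting the difference with a confidence interval.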